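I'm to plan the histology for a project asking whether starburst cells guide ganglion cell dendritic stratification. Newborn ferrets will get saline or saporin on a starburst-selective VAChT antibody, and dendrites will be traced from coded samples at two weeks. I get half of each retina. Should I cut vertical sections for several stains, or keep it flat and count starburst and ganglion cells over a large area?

Biased tracing would be the first objection, but the samples are coded. What bothers me more is that our claim to kill one cell type rests on what an antibody stains. Binding after fixation doesn't tell me which growing cells will swallow a toxin and succumb. Wherever I decline to look, I am simply assuming survival.

The flat preparation would give me precise numbers for two inner populations and nothing about the rest. If dendrites stratified abnormally in a more widely damaged retina, I'd blame missing starburst cells without grounds.

And wider damage is a real possibility in these animals. For unknown reasons, VAChT-saporin can take out horizontal cells as thoroughly as its target, while leaving most ganglion cells and apparently normal photoreceptors. So I'll cut vertical sections, at matched eccentricity in both groups. ChAT gets the first set, calretinin the second and Brn3a the third, with DAPI for thickness. I'll tally horizontal cells on their own at the outer edge of the inner nuclear layer, and reserve slides for calbindin in case a deficit is merely reduced expression. If they are substantially depleted, I'll report any dendritic change as a treatment effect, with the starburst role still open.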